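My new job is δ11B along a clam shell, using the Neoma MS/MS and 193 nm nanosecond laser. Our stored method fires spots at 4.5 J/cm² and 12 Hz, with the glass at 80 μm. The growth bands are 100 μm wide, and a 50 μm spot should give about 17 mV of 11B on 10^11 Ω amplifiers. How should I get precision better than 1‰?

The obvious move is to open up the sample beam and leave the standard alone. Adjusting just one side of a calibration can leave bias uncancelled, and on this instrument carbonate then reads heavy, where older ones read light. But that requires a sample beam wider than the glass beam.

I need about 40 mV. Signal scales roughly with area, so 80 μm should give about 44 mV, and it fits inside a band. The glass is already at 80 μm. Faster ablation of the shell would call for no adjustment, because diameter is what must match. I will set the shell spots to 80 μm and run the stored method with its usual secondary standards.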